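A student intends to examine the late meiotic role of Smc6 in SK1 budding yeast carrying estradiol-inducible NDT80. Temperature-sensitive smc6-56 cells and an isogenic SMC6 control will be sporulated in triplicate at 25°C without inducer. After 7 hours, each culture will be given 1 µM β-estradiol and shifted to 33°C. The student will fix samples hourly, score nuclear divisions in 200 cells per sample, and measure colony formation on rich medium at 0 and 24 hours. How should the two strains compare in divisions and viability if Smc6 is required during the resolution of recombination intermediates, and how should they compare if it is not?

Let's put the clocks side by side. Without Ndt80, cells collect in pachytene with unresolved joint molecules. SK1 gets there in roughly five to six hours at 30°C, and somewhat later at 25°C, so most cells should have arrived by seven hours.

Could stragglers mislead us? They would lose Smc6 during earlier steps, but if they make up roughly 10–30% of cells, they can cause only about that much loss. To mimic failure across the culture, most cells would have to be late. We can check this with Zip1 staining at seven hours.

Next, could resolution finish before Smc6 is inactivated? A small culture warms in a water bath within roughly ten minutes, whereas estradiol must induce Ndt80 and then Cdc5, putting resolution roughly one to two hours away. That gives inactivation a reasonable head start, although residual mutant activity could hide a weak requirement.

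If Smc6 is required during resolution, we expect the control to divide over roughly two to five hours, while most mutant cells retain a single or stretched DNA mass, or fragment it, because their chromosomes remain linked. With plates incubated at 25°C, colony formation should be similar at the pre-shift zero point and much lower in the mutant at 24 hours. If Smc6 is not required then, both strains should divide with similar timing and efficiency and give similar colony counts. We would not read a small deficit confined to a minority of cells as a late requirement.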